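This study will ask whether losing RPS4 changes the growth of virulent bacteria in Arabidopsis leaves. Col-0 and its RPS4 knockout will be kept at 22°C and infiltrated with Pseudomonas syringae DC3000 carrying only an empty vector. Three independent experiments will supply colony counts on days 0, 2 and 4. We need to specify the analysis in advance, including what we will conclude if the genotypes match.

We will compare the genotypes at the one planned temperature and accept a match at face value.

A null result needs retesting when a backup could be replacing the missing receptor. With avrRps4-carrying bacteria, this knockout is resistant at 22°C, in part because of SNC1, and fully susceptible at 24°C. Since labs' findings differ, anyone using that strain should verify the shift locally. Our inoculum delivers no effector that RPS4 recognises, so there is no RPS4-triggered protection for a backup to replace, and similar counts are expected.

Counts will be converted to log10 CFU per unit leaf area, with the plant as the unit of replication. Day 0 values will confirm equal delivery. Later counts will be modelled with genotype, day and their interaction, treating experiment as a block. We will give the genotype difference on each day with its confidence interval, stating accession and temperature.

If the genotypes match, we will report no detectable effect on growth of this strain, make no claim about redundancy, and add no warmer treatment.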